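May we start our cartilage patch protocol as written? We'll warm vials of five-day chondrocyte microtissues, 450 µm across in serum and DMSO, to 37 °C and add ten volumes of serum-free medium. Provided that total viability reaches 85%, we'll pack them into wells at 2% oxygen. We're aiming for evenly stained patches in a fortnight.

Your go-ahead rests on a bulk measure, and those follow the majority even when a minority decides success. Drug formulators meet this when average particle size looks stable despite growing needles, probably because the many tiny crystals dominate the sample.

Your deciding minority forms the contact surfaces. The outer 10 µm could die and you'd still proceed, at 87%.

Change the dilution before starting. Stripping away DMSO and protein simultaneously can kill those cells, presumably by osmotic shock from protein loss, giving paler patches with lasting glycosaminoglycan-poor seams. Put each 1 mL vial into 10 mL of warm, DMSO-free 90% serum. Follow with five minutes in 50% serum, five in 10%, and a final wash in your serum-free medium.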